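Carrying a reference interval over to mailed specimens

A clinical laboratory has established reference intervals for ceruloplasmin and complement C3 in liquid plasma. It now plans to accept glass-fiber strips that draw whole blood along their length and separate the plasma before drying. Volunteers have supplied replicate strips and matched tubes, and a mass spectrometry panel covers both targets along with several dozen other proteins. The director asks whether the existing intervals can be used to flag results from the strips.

Base the decision on a single long piece cut 5 to 20 mm beyond the red-cell edge. Cutting right beside the cells seems economical, but those first 5 mm can release close to twice the protein per area found farther along. A deficient patient could then appear normal. Abundant and scarce proteins alike follow this pattern, so a hemolysis check will miss it.

1. Map the device. Divide triplicate strips from at least two donors into consecutive 5 mm sections, starting at the red-cell edge. Compare recovery per area before normalization and locate where it levels off.

2. Unless the map suggests another window, cut across at 5 and 20 mm, staying inside the plasma zone, and extract everything between. Expect recovery to drop by about a quarter along this piece, so hold its position constant and avoid small punches.

3. Calculate plasma volume as area × calibration factor, determining the factor for this window against the matched tubes.

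4. Plot every protein's relative deviation from its replicate mean, strip by strip. When proteins move together, apply normalized response = response × (mean total protein across strips / this strip's total protein). Retain the raw values. Normalizing across people removes true differences in total protein, which contribute to a reference interval.

5. Require a coefficient of variation below 20% for each target, and examine its strip-to-liquid ratio across several donors. Excellent overall correlation can conceal twofold errors in individual proteins. Red-cell proteins such as hemoglobin tend to read high, while hydrophilic and nucleic-acid-binding proteins may be under-recovered.

Consider transferring an interval only when that target's ratios stay acceptably near one.

The window has little evidence beyond one design and healthy donors, and the gradient's cause is unknown. It promotes consistency without guaranteeing accuracy. Map again for other membranes, blood volumes, unusual hematocrits or shorter plasma zones.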